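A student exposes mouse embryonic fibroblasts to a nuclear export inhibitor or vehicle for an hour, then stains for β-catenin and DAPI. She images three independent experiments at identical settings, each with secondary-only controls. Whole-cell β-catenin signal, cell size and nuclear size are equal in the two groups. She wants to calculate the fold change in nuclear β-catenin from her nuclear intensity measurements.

At fixed nuclear size, brightness follows **N = kTf + B**, where k is constant, T is total β-catenin, f is its nuclear fraction and B is secondary-only background.

When T rises, as it can with TGFβ, nuclei can brighten without Wnt activation, and a nuclear:cytoplasmic ratio is needed. Here T is unchanged, so nuclear intensity tracks redistribution directly.

She can therefore calculate **(treated N − B) / (vehicle N − B)** for each experiment as usual. Evidence linking staining to transcription is mixed across labs, so any further claim of activation needs an AXIN2 check.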